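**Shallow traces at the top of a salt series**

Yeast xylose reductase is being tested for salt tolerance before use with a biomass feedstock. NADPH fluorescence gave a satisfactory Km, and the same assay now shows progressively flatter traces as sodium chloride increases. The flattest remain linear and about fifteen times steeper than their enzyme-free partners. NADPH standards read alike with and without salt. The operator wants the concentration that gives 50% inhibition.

**Diagnosis:** The flattening is real inhibition. Shallow traces become untrustworthy when turnover is slow and the inhibitor dims NADPH, so that blanks can overtake reactions. That calls for chromatography and mass spectrometry of the product, because rescaling cannot fix negative rates. Here the standards are unaffected and every reaction comfortably exceeds its blank.

**Action:** Keep the fluorescence assay. Deduct each partner's slope, set the rate without added salt to 100%, and fit activity = 100/[1 + ([NaCl]/IC50)^h], where h is the slope factor.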